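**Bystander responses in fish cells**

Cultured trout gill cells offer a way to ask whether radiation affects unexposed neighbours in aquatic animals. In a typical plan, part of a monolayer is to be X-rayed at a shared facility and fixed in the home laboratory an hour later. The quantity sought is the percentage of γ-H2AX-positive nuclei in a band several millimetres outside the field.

The return journey needs checking first. Movement reduces distant γ-H2AX, relative to the field's edge, in brain endothelial cultures at half an hour. Gill cells may or may not behave alike.

Run carried and stationary dishes, each with unirradiated controls, on at least three independent occasions, matching medium, holding conditions and timing. Score a predetermined distant band blind, subtracting controls without normalising to the edge. Accept transport if both groups clearly exceed controls and agree within a margin chosen beforehand. Otherwise, hold dishes motionless at their culture temperature and fix them where exposed.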